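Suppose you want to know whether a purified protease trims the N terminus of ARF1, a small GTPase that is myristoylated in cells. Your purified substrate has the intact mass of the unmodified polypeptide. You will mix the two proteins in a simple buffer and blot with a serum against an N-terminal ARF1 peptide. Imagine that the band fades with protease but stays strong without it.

Question 1. When can such a serum miss intact protein?

It can do so when Gly2-dependent acylation places lipid at or near the region it recognizes.

Question 2. Could that explain this fading band?

No. The mass shows that the substrate carries neither myristate nor palmitate, and nothing in the reaction can attach them.

Question 3. How should you interpret the blot?

Read it in the ordinary way. Quantify the band against the protease-free control, and report the decline as proteolytic loss of the N-terminal epitope.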